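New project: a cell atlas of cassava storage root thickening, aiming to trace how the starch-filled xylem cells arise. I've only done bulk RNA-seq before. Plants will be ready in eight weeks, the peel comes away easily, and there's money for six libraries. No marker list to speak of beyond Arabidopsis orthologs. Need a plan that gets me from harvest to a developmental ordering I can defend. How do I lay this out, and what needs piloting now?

I'd use single-nucleus RNA-seq on two stages, early thickening and active bulking, with three independent replicates each and about 8,000 nuclei per library. Starch-filled protoplasts burst easily, so they would lose your endpoint. Each root contains the developmental gradient, making replication more valuable than extra ages.

The peel separates near the cambium, so discarding it could cost you the progenitors. Section both faces to check, then combine inner peel scrapings with the outer few millimeters of xylem and a little deeper tissue.

Pilot nuclei isolation now on any fresh, unwaxed roots. Chop in cold buffer with RNase inhibitor, filter at 30 to 40 µm and compare DAPI sorting with Percoll cleanup. Starch carryover is your main risk. Aim for intact nuclei and good RNA by week six, testing frozen tissue too. Meanwhile, practice the analysis on published poplar data.

At harvest, fix and freeze neighboring pieces, and run one library before committing the rest. Bulk sequence serial tangential sections from three roots, which provides cassava markers, an independent spatial ordering and a fallback if nuclei fail.

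Root Slingshot in the cambium, allowing separate ray and axial parenchyma origins. Don't identify it by WOX4, PXY and PIN1 alone, since poplar rays can express them too, and starting in rays would reverse that lineage. This may not hold in cassava, so check whether their in situ signal follows rays in tangential xylem sections. The ordering is defensible if it repeats across replicates, matches the sections and iodine staining, and holds up in in situs for about six genes.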